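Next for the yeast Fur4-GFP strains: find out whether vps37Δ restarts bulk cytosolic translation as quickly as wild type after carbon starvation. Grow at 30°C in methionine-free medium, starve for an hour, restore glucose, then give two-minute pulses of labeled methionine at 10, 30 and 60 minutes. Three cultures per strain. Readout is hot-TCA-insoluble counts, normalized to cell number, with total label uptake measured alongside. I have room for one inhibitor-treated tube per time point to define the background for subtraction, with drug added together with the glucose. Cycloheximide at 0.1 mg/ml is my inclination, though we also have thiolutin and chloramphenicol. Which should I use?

The background tube should retain everything that contributes counts except cytosolic translation. Cycloheximide blocks elongation on cytosolic ribosomes, leaving adsorbed label and mitochondrial incorporation to be subtracted. Chloramphenicol does the reverse, inhibiting mitochondrial ribosomes while leaving your signal largely intact. Thiolutin chiefly inhibits transcription, and messages that survive starvation can return to ribosomes when glucose is restored, so its blank would contain some of the recovery you want to measure.

Timing and dose look adequate. At 0.1 mg/ml, cycloheximide stops translation in ordinarily sensitive yeast within a few minutes, so adding it with glucose allows enough time before the first pulse, and inhibition should persist through sixty minutes. Methionine can still be charged onto tRNA during the block, but hot TCA releases it, so it will not inflate the precipitated counts. The drug's stabilization of polysomes does not matter for an incorporation assay.

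Prolonged cycloheximide treatment can change amino acid pools and promote permease endocytosis, which deserves thought because an ESCRT-I mutant handles permeases differently from wild type. However, those drug effects occur only in the blanks, whose counts should be a small part of the signal once translation resumes. Even a noticeable proportional change in them would shift the corrected values little. A strain difference in methionine transport in the untreated samples matters more, and your parallel uptake measurement is already there to reveal it. Any effect of the drug on Fur4-GFP trafficking is irrelevant to this readout.

Use cycloheximide at 0.1 mg/ml, added with the glucose, and run the experiment as planned.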